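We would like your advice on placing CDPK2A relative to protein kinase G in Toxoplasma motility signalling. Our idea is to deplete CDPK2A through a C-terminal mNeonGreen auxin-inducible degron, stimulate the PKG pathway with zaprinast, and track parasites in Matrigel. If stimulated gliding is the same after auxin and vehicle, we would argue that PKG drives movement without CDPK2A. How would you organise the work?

First establish that your line can show a gliding response at all. At least one line with that fusion glides poorly without auxin and no worse with it, despite effective depletion. You could mistake that for PKG bypassing CDPK2A.

1. Build the degron with HA. That version has parental baseline gliding, and auxin reduces the moving fraction by around half.
2. Verify loss by immunoblot, beginning with 500 µM IAA for 3 hours.
3. Test the tagged line and untagged parent with vehicle and auxin, both with and without zaprinast, since stimulation changes the assay. Score the fraction moving over at least three biological replicates. Speed alone misses the depletion defect.
4. Keep the line if its uninduced gliding matches the parent's or auxin affects it more, and report that any low baseline may understate the effect. If it starts low without such a response, draw no pathway conclusion and perturb CDPK2A independently.

Start the HA construct now, and base your ordering experiment on that line once it passes.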